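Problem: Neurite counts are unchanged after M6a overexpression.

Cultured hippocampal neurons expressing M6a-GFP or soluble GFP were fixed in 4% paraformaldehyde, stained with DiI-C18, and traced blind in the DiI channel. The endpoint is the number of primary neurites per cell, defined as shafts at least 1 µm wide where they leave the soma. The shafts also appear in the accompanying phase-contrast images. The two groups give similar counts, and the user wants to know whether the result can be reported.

Action: Report the comparison from the existing DiI traces.

DiI becomes a concern when the objects being measured are the fine membrane tubules that M6a can induce. These may be only 100–200 nm wide, and the dye can fill them poorly, so identical staining can lower counts and lengths mainly in the overexpressing group. Fixation can also remove or shorten fine protrusions. Measuring those structures would call for tracing the protein's tag against a similarly tagged, non-tubulating membrane control, and for comparing live and fixed cells.

Here, the endpoint includes only shafts at least 1 µm wide. They are several times thicker than the tubules and are visible by phase contrast in the same preparations. An unstained or lost tubule would never have qualified, so it cannot change this count. There is no need for new constructs or another dye.

Summarize primary neurites per cell within each independent culture, and report the difference between groups with its confidence interval. State the width criterion, and limit the conclusion to primary neurite number.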